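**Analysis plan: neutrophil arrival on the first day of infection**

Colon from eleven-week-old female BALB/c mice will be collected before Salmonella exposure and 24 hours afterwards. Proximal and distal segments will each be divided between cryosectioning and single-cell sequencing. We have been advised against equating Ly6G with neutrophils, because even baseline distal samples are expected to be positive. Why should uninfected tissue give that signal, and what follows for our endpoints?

**Rationale.** The signal arises because distal colonocytes express the Ly6g gene themselves. They contain abundant transcript, and the distal epithelium stains strongly both before and during infection. Infiltrating neutrophils are not the main source of this epithelial signal. Proximal epithelium shows little or no staining. An endpoint based on Ly6G alone would therefore make our distal baseline look inflamed and confuse anatomical position with recruitment.

**Imaging.** We will label 10 µm frozen sections for neutrophil elastase and Ly6G, with phalloidin and DAPI to show tissue structure. A blinded observer will count elastase-positive cells in confocal images.

**Sequencing.** Csf3r and Cxcr2 will define the neutrophil cluster, while Epcam, Krt8 and Krt18 will define epithelium. Ly6g reads in epithelial clusters will be reported as epithelial expression.

**Endpoints.** We will compare 24 hours with baseline separately for each segment, treating the mouse as the unit of analysis. Elastase-positive cell density will be the primary endpoint, and the neutrophil cluster's share of recovered cells will be secondary.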